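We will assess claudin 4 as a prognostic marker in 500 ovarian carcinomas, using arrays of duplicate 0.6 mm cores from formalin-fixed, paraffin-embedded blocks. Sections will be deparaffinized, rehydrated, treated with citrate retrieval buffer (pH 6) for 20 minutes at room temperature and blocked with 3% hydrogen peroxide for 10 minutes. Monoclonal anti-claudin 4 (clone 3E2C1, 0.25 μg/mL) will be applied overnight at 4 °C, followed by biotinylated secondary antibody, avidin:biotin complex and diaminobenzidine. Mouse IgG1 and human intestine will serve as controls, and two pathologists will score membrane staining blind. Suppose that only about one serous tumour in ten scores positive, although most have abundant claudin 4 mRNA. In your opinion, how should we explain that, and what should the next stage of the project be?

Serous ovarian carcinomas commonly express claudin 4 protein, so 10% positivity alongside abundant mRNA should prompt a check of the assay before any biological explanation.

The main question is whether the epitope is accessible. Formalin cross-links proteins and can mask antibody binding sites. Retrieval usually reverses enough of this, but citrate retrieval depends on heat, typically about 95–100 °C for 20 minutes or a shorter period in a pressure cooker. Here the buffer is used at room temperature, where it will do very little. The sections are effectively unretrieved, and only tumours with the most antigen or the lightest fixation are likely to stain.

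The controls do not exclude this. Mouse IgG1 tests for nonspecific staining and cannot reveal false negatives. Weak or absent staining of intestine would support a technical failure, but a positive result would be only partly reassuring, because a rich, differently fixed control may stain when tumours do not. Blind scoring cannot recover missing signal. Patchy expression could cause duplicate cores to miss some positive tumours, but is unlikely to explain a shortfall this large.

Translational repression or rapid protein turnover remains possible, but these data would not justify pursuing either. Nor should the scores be tested against survival, since they may reflect fixation and block age as much as expression.

The next stage should be a small pilot on serial sections from perhaps 20 tumours, including mRNA-rich negatives. Compare the present method with heated citrate and heated Tris-EDTA at pH 9, titrate the antibody, and include a no-primary control, because heating can expose endogenous biotin. Immunoblot matched frozen tissue if it is available.

The low positive rate is most likely a false result caused by unheated antigen retrieval. Validate a heated protocol, then restain and rescore all 500 cases before assessing prognosis.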